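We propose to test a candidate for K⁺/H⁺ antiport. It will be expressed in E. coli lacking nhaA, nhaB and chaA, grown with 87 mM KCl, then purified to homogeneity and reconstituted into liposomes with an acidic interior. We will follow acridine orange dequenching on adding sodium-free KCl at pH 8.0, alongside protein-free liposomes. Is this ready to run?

Many reviewers would ask about contaminating sodium, but the sodium-free KCl answers that. I also considered whether anything besides the candidate could generate the signal. In fly neurons, axonal calcium responses can look normal with spiking nearly abolished, probably because slow depolarisations admit calcium instead.

Such substitution requires a second mechanism to be present during measurement. In growth tests, added potassium lets this host tolerate pH 8.0, probably through its other transporters, and pH 8.5 can defeat true positives. That is why growth is scored without added KCl, at pH 8.0 after 24 hours.

Here, purification leaves the host's transporters behind, so potassium has no alternative carrier, and the protein-free liposomes already account for leakage. Proceed as written. Keep the 87 mM KCl in the growth medium, start the assay with KCl, and compare dequenching with the protein-free control.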